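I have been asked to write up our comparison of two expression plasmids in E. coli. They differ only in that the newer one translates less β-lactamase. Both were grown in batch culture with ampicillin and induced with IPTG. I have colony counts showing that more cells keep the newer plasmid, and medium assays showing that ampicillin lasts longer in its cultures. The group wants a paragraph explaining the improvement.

My first thought is that the surviving drug holds back plasmid-free cells. But making less enzyme also lightens the carriers' load, and every flask contained ampicillin, so these counts cannot separate the two. The drug may be gone for most of induction anyway.

I need both plasmids grown with and without ampicillin, each induced and uninduced. I will sample at induction, every few hours and overnight. Retention is selective colonies divided by plain-agar colonies, using a dose that kills the host but spares weak-marker carriers.

Then I will subtract old retention from new in each medium. If the gain is similar without ampicillin, longer selection does not explain it. If it shrinks or disappears, selection has a role. I will check that verdict against how long the medium actually stays inhibitory.

For now, my paragraph will offer reduced burden as the leading, unproven hypothesis, however cheap the marker looks beside the recombinant protein. The longer drug lifetime goes in as a separate finding.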